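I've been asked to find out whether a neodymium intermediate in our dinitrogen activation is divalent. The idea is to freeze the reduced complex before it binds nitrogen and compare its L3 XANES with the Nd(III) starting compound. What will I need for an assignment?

The electron could enter 5d, so an almost stationary peak won't establish Nd(III). Several heavier lanthanides' silylcyclopentadienyl complexes lose a second-derivative minimum 2–3 eV below the peak when reduced, but I can't assume neodymium does.

If an independently characterized pair shows that loss, I'll compare intermediate, precursor and a 1:1 mixture, calibrated and smoothed alike, cold under vacuum in an unfocused beam. Residual Nd(III) could slip past, so I'll add before-and-after UV-vis, then look for an upward shift in air. I'll secure the reference pair before assigning anything.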